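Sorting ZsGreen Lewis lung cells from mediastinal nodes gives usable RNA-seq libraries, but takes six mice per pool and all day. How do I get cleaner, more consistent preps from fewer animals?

I'd deplete CD45 cells magnetically, sort briefly straight into lysis buffer and use a low-input library kit. A few hundred tumour cells can suffice with SMART-Seq, which may allow one mouse per library.

Check your existing data for Ptprc, Lyz2 and C1qa first. ZsGreen persists in phagocytes that eat tumour material, so a green gate alone can collect many host cells, making pools inconsistent.

Dissect away from thymus and lung tumour, mince, and digest for about 20 minutes at 37°C in 1 mg/ml collagenase IV with 0.1 mg/ml DNase I. Then keep everything cold, filter at 70 µm, Fc-block and deplete. Sort live, ZsGreen-bright, CD45-negative, CD31-negative singlets through a 100 µm nozzle, setting gates with a tumour-free node and primary tumour cells. Collect the same number each time, perhaps 300 to 500, keeping within the kit's input volume, and freeze immediately.

Trial this on a node suspension spiked with known cell numbers, and check the retained fraction for lost tumour cells. If losses are high or nodes tiny, skip depletion and use a fast enrichment sort followed by a purity sort. If libraries from tumour-bearing mice contain Cr2 and Cxcl13, also gate out CD21/35-bright cells, since follicular dendritic cells are CD45-negative and may hold drained ZsGreen.

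If yields remain low, pool two mice or collect later within your endpoints. Process small batches with groups balanced across days, and don't combine old and new preps in one comparison.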